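Jump dilution is meant to tell whether an enzyme inhibitor lets go: you dilute the mixture and watch for returning activity. I've been reading that some inhibitors let go after an hour's contact but not after twelve, probably because their permanent bond forms slowly. Testing promptly puts them in the wrong class.

I also read about ceramics for bone repair. Materials that look equally gentle in an hour's contact with blood cells can destroy very different proportions by the next day, possibly through released ions or rising pH.

I see no shared chemistry, but in both cases the customary wait is shorter than the process being judged.

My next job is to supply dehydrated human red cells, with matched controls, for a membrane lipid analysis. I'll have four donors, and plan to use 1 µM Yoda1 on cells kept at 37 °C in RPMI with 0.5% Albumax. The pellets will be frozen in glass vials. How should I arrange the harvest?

Freezing will stop the experiment as surely as diluting the enzyme or spinning down the blood cells, and whatever hasn't happened by then will be missed. My instinct is to take the 30 minutes that works in saline with 2 mM calcium and add an hour for safety. But I'd be labelling normally hydrated cells as dehydrated, and we might conclude that water loss leaves lipids untouched.

Neither reading tells me how long to wait. That is a fact about this system: in RPMI/Albumax, fragility curves overlap vehicle through about 3 hours, and dehydration first shows at about 6, probably because calcium is scarce.

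I'll run a pilot at 0.5, 3, 6 and 24 hours, with donor-matched vehicle each time and the 30-minute saline treatment as a positive control. I'll confirm late fragility shifts by measuring pellet water per dry mass, corrected for trapped medium, and harvest when both measures show dehydration.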